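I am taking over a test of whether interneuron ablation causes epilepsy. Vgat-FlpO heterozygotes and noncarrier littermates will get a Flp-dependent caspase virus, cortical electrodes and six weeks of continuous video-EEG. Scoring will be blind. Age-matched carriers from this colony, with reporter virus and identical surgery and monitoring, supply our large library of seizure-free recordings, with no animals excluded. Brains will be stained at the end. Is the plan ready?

Genotype and treatment travel together here, so a hidden trait of the line could pose as an effect of ablation. Wheat deletion lines mislead in that way when an unnoticed leftover chromosome fragment puts markers in the wrong place. In Vgat-FlpO mice, the concern is that heterozygotes can seize after injection and implantation alone, which ordinarily calls for unablated carriers and a baseline.

For that to fool me, our own operated carriers would have to seize with their interneurons intact. The library answers this. It covers the same colony, age, surgery and recording span, with nobody filtered out, and continuous EEG would catch seizures that handling misses. The background is already measured and it is quiet. I'll book the surgeries and run the littermate comparison as written.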